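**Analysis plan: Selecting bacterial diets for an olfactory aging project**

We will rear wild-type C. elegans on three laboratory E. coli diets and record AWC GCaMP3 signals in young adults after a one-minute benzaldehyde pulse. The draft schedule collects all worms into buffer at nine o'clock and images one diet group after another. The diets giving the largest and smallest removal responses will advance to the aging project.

**Timing requirement.** Diets will be ranked only at equal time off food. Freshly fed adults are expected to average near zero, because feeding can effectively shut this response down. Under the draft schedule, the first diet could appear to abolish a response that later groups gain merely by waiting. We will therefore stagger transfers to food-free plates, interleave diets, and match the interval through to stimulation, including chip time.

**Pilot.** Since evidence from different laboratories is mixed, we will verify the dependence on each diet. Separate animals will be tested after 0, 15, 30, 60 and 120 minutes. The shortest interval giving reliable responses will become the common standard.

**Outcome.** Each condition will include at least ten animals. We will compute ΔF/F₀ = (F − F₀)/F₀ using a fixed baseline window and display individual post-removal peaks with their mean. Time-matched buffer switches will estimate the contribution of noise and spontaneous transients.

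**Decision.** Selection will use odor-minus-buffer differences in food-deprived animals. A flat group will count only if starved wild-type controls on our standard diet respond in that session.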